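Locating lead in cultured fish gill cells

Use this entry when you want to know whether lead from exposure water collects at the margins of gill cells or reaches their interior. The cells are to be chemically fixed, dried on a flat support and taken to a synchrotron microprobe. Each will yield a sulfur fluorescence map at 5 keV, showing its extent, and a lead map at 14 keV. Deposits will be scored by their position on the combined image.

Two maps taken in succession can be combined only if the cell keeps its size and shape. Glutaraldehyde-fixed HeLa cells, dried from hexamethyldisilazane on sapphire, can appear to shrink during 5 keV mapping, even after a night under vacuum. The amount is not established and findings vary among laboratories, so treat it as something to check for in gill cells.

1. Photograph each cell on the stage. You will need a record of its starting size.

2. Map lead at 14 keV first. This is the key step, because it records the deposits before any 5 keV exposure. Starting with the outline risks placing surface lead inside a boundary from which the cell has since retreated. Lead first is cheap and workable, although its superiority has not been demonstrated.

3. Map sulfur at 5 keV with the shortest dwell that shows a clear edge, then photograph again. The outline may still contract and make internal lead look nearer the surface. The short dwell and the photographs are sensible but untested safeguards.

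4. Align on a substrate marker. This removes a rigid shift but cannot undo contraction, so leave edge deposits unscored in any cell that changed size.

5. Test the setup early in the session. At working settings, map three spare cells twice at 5 keV and three for equally long at 14 keV. Leave three neighbours unexposed, to separate beam effects from drying. Compare on-stage photographs from before and after, along with the repeated sulfur outlines.

6. Act on the test. If nothing changes beyond measurement scatter, use either order. If unexposed cells also shrink, equilibrate samples on the stage and retest. If only the two exposed groups shrink, shorten both scans and retest. If mainly the 5 keV group shrinks, shorten that scan and keep it last.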